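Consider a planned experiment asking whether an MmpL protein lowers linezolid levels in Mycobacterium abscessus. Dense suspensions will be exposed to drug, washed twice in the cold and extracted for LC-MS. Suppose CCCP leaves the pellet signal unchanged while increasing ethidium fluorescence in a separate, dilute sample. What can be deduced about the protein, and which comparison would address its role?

Pellet signal depends on exposure, cell quantity and accumulation per cell. After normalizing both signals to an internal standard, we therefore define A = pellet signal / (initial medium signal × optical density).

Assume a simple steady state in which A = I / (L + P), where I represents entry, L passive loss and P pumping. Assume also that CCCP only removes a fraction f of pumping. Then A(CCCP) / A(vehicle) = (L + P) / (L + (1 − f)P).

This approaches one when either P or f is small. Ethidium cannot supply f for linezolid, since either substrate or assay conditions might change it. Indeed, MAB_2303 depletion raises linezolid where CCCP does not detectably do so.

We therefore deplete the protein itself and calculate A(depleted) / A(undepleted), separately in live and fixed cells. Assuming fixation stops pumping while preserving barrier differences, a live-only increase suggests efflux and an increase in both suggests leakiness. Fixation could mask restricted entry, so this does not prove transport.

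Report "no detectable CCCP effect", retain the candidate, and measure A after depletion and complementation.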